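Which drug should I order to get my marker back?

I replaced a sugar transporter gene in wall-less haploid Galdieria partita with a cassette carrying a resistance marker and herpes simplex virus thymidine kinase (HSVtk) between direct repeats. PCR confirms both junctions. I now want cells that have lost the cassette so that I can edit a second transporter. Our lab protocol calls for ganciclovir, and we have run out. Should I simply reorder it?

A hasty answer would tell you to change drugs, wrongly applying a problem from a related alga to yours.

That problem arises in Cyanidiococcus yangmingshanensis carrying a chloramphenicol acetyltransferase–HSVtk fusion. Ganciclovir barely slows those cells, so they can overgrow the rare ones that have lost the cassette. There, you would use 5-fluoro-2′-deoxyuridine at 10 µg/mL, expecting most marker-bearing cells to die within a week and recombinants to emerge at about three weeks.

Your organism is Galdieria partita, in which ganciclovir works. Reorder it and proceed as planned.

1. Move the cells into medium without the antibiotic used to select the cassette.
2. Add ganciclovir at your protocol's Galdieria dose, and grow wild type and the transformant both with and without it.
3. Let the survivors grow out, and isolate clones.
4. Confirm excision by PCR with flanking and cassette-specific primers.
5. Check that antibiotic sensitivity has returned, because a mutation in HSVtk can also let a cell survive.

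A clone that passes these checks is ready for your second transporter.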